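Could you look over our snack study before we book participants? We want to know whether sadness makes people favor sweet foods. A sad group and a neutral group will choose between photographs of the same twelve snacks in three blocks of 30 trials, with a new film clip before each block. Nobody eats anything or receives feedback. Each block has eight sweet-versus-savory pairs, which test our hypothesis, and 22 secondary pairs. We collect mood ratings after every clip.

Move all 24 sweet-versus-savory pairs into block one, with only the fillers needed to disguise your purpose. A new clip can make people report sadness again while its influence on their choices shrinks sharply. Your even split could lose a third to a half of the effect.

To see the cost, calculate R = Σ w_b × λ^(b−1), where w_b is the share of critical trials in block b and λ is the fraction of the effect retained per block. R is your pooled effect relative to the initial one, and required enrollment scales roughly as 1/R². Equal thirds give R = 0.73 if λ is 0.7 and 0.55 if λ is 0.45, so you would need about two to three times as many people.

Preregister the first-block group difference as your primary test. Run the secondary pairs afterward, accepting that they may understate mood effects.

The evidence for this fading is limited, so plot the group difference in sweet choices by block in a pilot of your current schedule. Sadness ratings cannot tell you whether that difference lasts.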